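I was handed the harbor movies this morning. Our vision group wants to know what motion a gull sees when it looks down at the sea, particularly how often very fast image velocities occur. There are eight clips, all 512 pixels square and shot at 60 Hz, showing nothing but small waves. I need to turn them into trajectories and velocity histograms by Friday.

What would a Kanade-Lucas-Tomasi tracker hold on to here? Each crest looks like its neighbor and soon changes shape. My instinct is to shrink the window, but that leaves even less to tell crests apart. Even the default 31 pixels can hop to the wrong one, and those hops would land in the very tails I am measuring.

So I need to go about four times wider, to 129 × 129, and drop from three pyramid levels to one. That matches many crests together and searches only nearby. I will also allow 8 pixels of forward-backward error, as my usual 0.25 could leave few tracks.

I'll pick minimum-eigenvalue points on many frames, follow them 32 frames both ways, and difference their positions.

These numbers are rules of thumb, so I'll first view one clip's tracks at widths of 31, 65 and 129, counting spikes and survivors. I'll add a level only if real motion outruns the tracker. My report should say that fine motion is averaged away and that losing tracks probably thins the tails.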